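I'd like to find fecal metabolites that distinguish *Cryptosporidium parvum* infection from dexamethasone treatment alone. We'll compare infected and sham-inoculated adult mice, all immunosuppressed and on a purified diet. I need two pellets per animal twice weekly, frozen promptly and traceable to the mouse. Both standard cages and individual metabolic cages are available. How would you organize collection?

One of those options makes the collecting device the animal's home. When a sampling method dictates how a subject lives, it can alter the condition you hoped to describe.

Metabolic cages would mean isolation, which can substantially weaken this infection in immunosuppressed mice, for unknown reasons. Plan on only 55–60% shedding alone, compared with 90–95% in fours, and on much lower counts. Your infected arm could then resemble the shams, hiding real metabolic differences.

Use standard cages of four throughout, in both arms, and assign whole cages at random to infection or sham. Buy one shipment, since gut microbiota vary between lots. Mark each mouse, place it in a clean beaker for about ten minutes, freeze its pellets, and return it to its cagemates. Include cage in the analysis, and reserve some material to confirm each inoculated animal's shedding before interpreting its metabolites.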